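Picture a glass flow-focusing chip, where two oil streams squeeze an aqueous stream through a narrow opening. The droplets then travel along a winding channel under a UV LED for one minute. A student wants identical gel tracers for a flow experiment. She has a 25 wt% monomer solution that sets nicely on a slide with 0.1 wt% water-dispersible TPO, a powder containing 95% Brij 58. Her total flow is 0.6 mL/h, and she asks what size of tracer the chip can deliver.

A quick run could convince her that this chip makes only tiny, uneven particles, when the fault may lie in her syringe. With every milligram of TPO, she has added nineteen milligrams of surfactant.

Remember the capillary number, viscosity times velocity over interfacial tension. It governs breakup in a chip just as it does at a coaxial nozzle. Lower the tension and you move toward jetting without touching a pump. Nothing pinches off on a slide, so her test could never warn her.

She should dilute the powder in tenfold steps and keep the lowest loading that reliably gels, expecting something near 0.001 wt%. How does so little cure anything? She keeps the monomer concentrated and gives it time, at least ten film gel times and initially about 20 minutes. Multiply that by her flow, and she needs 0.2 mL of illuminated outlet tubing.

We don't know the exact limit for her chip and monomer. So she sizes about 100 particles in oil, looking for a coefficient of variation under 10%, and checks conversion by FTIR. If the cure falls short, she adds tubing before she adds powder.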